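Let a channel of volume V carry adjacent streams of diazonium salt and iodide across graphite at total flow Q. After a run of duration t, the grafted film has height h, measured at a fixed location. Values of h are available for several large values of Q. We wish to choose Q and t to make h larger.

Radicals R form at rate P, and their byproduct iodine traps them. Where trapping dominates, steady state requires P ≈ k[I₂][R], giving [R] ≈ P/(k[I₂]) beside the surface. Increasing residence time V/Q initially helps by improving mixing. Once iodine rises proportionally faster than P, however, [R] falls. Thus h peaks at intermediate Q, and extrapolation from large Q fails. Steady composition is independent of t, so optimize Q first, then increase t. Because this mechanism is inferred and the optimum uncertain, compare equal-duration runs on both sides of V/Q ≈ 0.2 seconds.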